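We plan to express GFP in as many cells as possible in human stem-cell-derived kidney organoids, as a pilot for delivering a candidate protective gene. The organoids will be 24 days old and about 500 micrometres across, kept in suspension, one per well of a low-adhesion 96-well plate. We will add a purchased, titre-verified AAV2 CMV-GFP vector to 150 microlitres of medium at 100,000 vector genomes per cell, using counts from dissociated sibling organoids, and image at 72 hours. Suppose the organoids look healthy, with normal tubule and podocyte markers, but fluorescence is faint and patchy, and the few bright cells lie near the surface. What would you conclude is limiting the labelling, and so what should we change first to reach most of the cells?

Is this simply poor penetration? That is tempting, because the vector must cross packed cells and basement membranes, and AAV2 binds heparan sulphate, which could trap it near the outside.

But what would I see if access were the only limit? I would expect a well-labelled shell around a dark core. Here, even the surface cells bathed in vector are mostly faint or negative. Opening up the interior might only expose more cells that respond equally poorly.

Could there be too little vector, or sick tissue? The verified titre and sibling counts make a large dosing error unlikely, although genomes do not measure infectivity in these cells. Healthy morphology and normal markers argue against damage, but say nothing about whether the cells admit AAV2.

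Does the position of the bright cells prove anything? Less than it seems to. Light scatters strongly through 500 micrometres of tissue, so equally bright deep cells could look dim. Surface cells may also be a different population, such as stroma, or tubules presenting a different face to the medium.

Is 72 hours long enough? Possibly not. Assuming the vector is single-stranded, it needs second-strand synthesis, and expression in slowly dividing cells often rises for a week or more. CMV activity can also vary among stem-cell derivatives. The few bright cells show that the cassette works, but not that it works in every lineage.

What would I change first, then? My leading reading is inefficient transduction even of accessible cells, with penetration a possible second barrier. I would change the capsid, comparing AAV2 with a few alternatives such as AAV-DJ and AAV6, keeping the cassette and dose the same. I would read them at both three and ten days, so that slow expression is not mistaken for poor entry, before raising the dose or disrupting the tissue.

How sure am I? Only moderately, and I expect improvement rather than labelling of most cells in one step. My one precaution is to count GFP in sections co-stained for cell type. If those show a uniformly bright rim around a negative core, access becomes the next thing to fix.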